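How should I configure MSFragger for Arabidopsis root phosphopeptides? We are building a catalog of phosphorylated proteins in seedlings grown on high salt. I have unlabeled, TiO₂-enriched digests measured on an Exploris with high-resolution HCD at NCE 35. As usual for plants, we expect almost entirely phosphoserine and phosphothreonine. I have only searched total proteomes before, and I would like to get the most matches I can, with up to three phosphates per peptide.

Use labile mass offsets for all three phosphates, with none left as a variable modification. At NCE 35 most fragments have shed their phosphate, whatever the organism, so the summed mass and the bare backbone identify the peptide. Adding variable phosphate as insurance supplies many poorly supported candidates and tends to cost matches. That hybrid breaks even only around NCE 25.

In labile mode, type in 0, 79.96633, 159.93266 and 239.89899, restricted to STY. Turn on delta mass localization, use −18.01056 as the fragment remainder, and keep neutral loss removal on. The diagnostic and peptide remainder fields stay empty. Have shifts reported as variable modifications, then use Percolator and a 1% FDR filter. For site positions, follow with PTMProphet in lability mode, omitting the phosphoric acid loss because water loss can mislead it.

A gain of around 15% over hybrid is plausible, but that expectation rests on limited human data. You can check your own margin by searching a representative root file both ways with the same FDR and phosphate limit. Compare unique peptides too, since those are what fill a catalog.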